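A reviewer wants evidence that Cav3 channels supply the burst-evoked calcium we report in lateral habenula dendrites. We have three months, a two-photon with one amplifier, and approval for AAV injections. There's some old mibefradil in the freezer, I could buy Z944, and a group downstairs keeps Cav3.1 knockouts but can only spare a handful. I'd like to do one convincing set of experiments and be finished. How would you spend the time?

I'd buy Z944 and spend the time on patching with dendritic line scans. The catch is that blocking Cav3 also abolishes the burst, so calcium would fall whichever channel carried it. The convincing experiment keeps the voltage the same before and after the drug.

1. Spend two weeks establishing a stable baseline. Try 300 µM Fluo-5F with 20 µM Alexa 594, allow 20 minutes for loading, and measure green over red with synaptic transmission blocked. Record rebound bursts to use as voltage commands.

2. Over the next six weeks, replay a burst in voltage clamp, including the preceding hyperpolarization, before and after 10 to 15 minutes in 1 to 3 µM Z944. Interleave time-matched vehicle cells, since washout may be incomplete. Plan on roughly ten cells per group from at least five mice, and analyze with animal as a grouping factor. Stay within about 50 µm of the soma, where control is best, and reject cells whose series resistance changes by over 20%.

3. Use three weeks for an independent test in 0.5 to 1 µM TTX. Step to −50 mV for 100 ms after a second at either −90 or −60 mV. Cav3 entry should be large from −90 mV, mostly inactivated from −60 mV, and blocked by Z944. This also helps answer the objection that dendrites escape clamp during replay.

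4. Keep the remaining time for analysis and repeats.

If Z944 removes the step response but only part of the burst signal, report that Cav3 supplies that part, with the rest probably entering through high-threshold channels during spikes. If replay is poorly controlled, rely on the steps and the low-threshold spike in TTX.

Leave the mibefradil, which also blocks other calcium, sodium and potassium channels. The knockouts are worth using only if the reviewer asks for Cav3.1 specifically, and AAV knockdown would consume most of your three months in expression and validation.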